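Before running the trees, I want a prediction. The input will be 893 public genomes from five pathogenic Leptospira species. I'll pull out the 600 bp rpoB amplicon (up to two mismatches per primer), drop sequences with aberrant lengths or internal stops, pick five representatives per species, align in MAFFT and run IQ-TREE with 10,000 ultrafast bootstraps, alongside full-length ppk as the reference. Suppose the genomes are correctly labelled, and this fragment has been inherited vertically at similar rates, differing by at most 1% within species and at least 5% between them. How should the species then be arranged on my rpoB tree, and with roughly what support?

I'll turn the percentages into sites first. Across 600 bp, members of one species differ at no more than six positions, while members of different species differ at thirty or more. With vertical inheritance and similar rates, that implies shallow clusters on much longer stems, typically carrying roughly a dozen or more substitutions each.

Could picking only five representatives make species intermingle? The distance limits hold for every pair, so they hold for any subset I choose. Mixing would require enough parallel changes to overwhelm a gap of at least 24 sites, which is implausible with so little variation within species. Sparse sampling may miss some diversity, but it cannot close that gap. Primer and length filtering cannot close it either, provided each species retains enough sequences.

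Next I ask whether the ppk comparison is like for like. The same pipeline does not cancel differences in length and informative sites, so full-length ppk may resolve short, deep branches better. That matters little for species grouping: a bootstrap replicate will almost never omit all of a dozen supporting sites. It matters more for branching order, because two well-separated species can still have split in quick succession from their relatives, leaving only one or two sites to record the order.

I expect five separate species clades, each containing its five representatives, with no intermingling and ultrafast bootstrap support of roughly 95–100%, often 100%. Branches within species will be very short and often poorly supported, with some identical sequences. The species groups should match those from ppk, assuming it also tracks the species. The order among species is not fixed by these distances, and may have lower support or differ from ppk at short branches.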